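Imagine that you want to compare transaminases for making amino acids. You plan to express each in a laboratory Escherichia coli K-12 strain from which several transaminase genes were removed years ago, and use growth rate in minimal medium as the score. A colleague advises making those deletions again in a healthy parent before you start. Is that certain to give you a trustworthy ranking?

No, and you may not need to. Your colleague's concern comes from yeast. In one Saccharomyces cerevisiae deletion host growing aerobically on glucose, pyruvate decarboxylases on multicopy plasmids give almost identical slow growth across about a 30-fold span of activity. Use such a host unexamined, and poor enzymes pass for good ones. A background defect is the suspected cause. A fresh host has worked there, although other differences between the strains may deserve some credit.

For your bacterium, let a check decide. In the minimal medium, grow replicates of the wild-type parent and of the old host with empty vector, the native gene or a transaminase known to work weakly. Does the native gene recover most of the parental rate, perhaps 70%, and clearly outrun the weak one? Then keep the host. If the result is middling, verify your rankings enzymatically. If the two rescues are indistinguishable, compare activities in extracts.

Take your colleague's advice when native rescue lags far behind wild type and you need a growth ranking, and then put the new strain through the same check.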